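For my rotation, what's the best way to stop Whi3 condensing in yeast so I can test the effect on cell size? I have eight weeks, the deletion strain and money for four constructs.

I'd delete the glutamine-rich region and leave the C-terminal RNA recognition motif (RRM) intact. That region is implicated in Whi3 assembly, although removing it may only reduce condensation. Losing the RRM makes cells small by itself, so it wouldn't answer your question.

I'd make these four, all with the native promoter and the same monomeric fluorescent tag:

- Wild type shows that the tagged protein rescues size.
- The glutamine-rich deletion is your main test.
- A deletion of both the glutamine-rich and asparagine-rich regions covers residual assembly.
- The glutamine-rich deletion fused to an unrelated condensing region, such as the FUS low-complexity domain, tests whether restoring foci restores size.

Integrate them as single copies in the deletion strain, since Whi3 dosage affects size and plasmid copy number varies. Whi3 loss has been linked to increased ploidy, so check DNA content by flow cytometry in the starting strain and your transformants.

Allow three weeks for strains, two for imaging and westerns, and two for sizing, leaving one spare. While cloning, find a condition that reliably gives wild-type foci, borrowing a tagged strain if possible. Whi3 can look fairly diffuse in unstressed cells, and assemblies are clearer after heat shock, glucose withdrawal or prolonged pheromone exposure. Score the fraction of cells with foci at matched brightness.

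For sizing, grow three independent transformants per construct alongside the parent and deletion strains, keeping them below an OD600 of about 0.5 for at least six doublings. Sonicate briefly and use a Coulter counter, or measure a few hundred cells by microscopy. Record size at budding too, as it reports more directly on Start.

If a mutant loses foci, keeps normal protein levels and changes size, check CLN3 mRNA binding before crediting condensation. If you only see foci under stress, also measure size under that condition or during recovery, because losing stress foci says little about normal growth.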